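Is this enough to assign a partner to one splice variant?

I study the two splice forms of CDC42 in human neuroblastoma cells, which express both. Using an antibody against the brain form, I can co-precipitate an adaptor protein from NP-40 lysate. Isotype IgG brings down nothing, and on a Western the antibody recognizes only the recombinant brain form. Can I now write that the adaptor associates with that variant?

Best answer: You need two more controls. Your Western tested denatured CDC42, whereas in lysate the antibody might also catch the ubiquitous variant and its partners. Isotype IgG would look clean either way.

First, blot input, IgG and IP selectively for the ubiquitous variant. Second, knock out only the brain form and repeat the pulldown unchanged. If the ubiquitous variant and adaptor still come down above IgG, your antibody cross-reacts and cannot settle the assignment. If both are in the input but missing from the beads, adaptor recovery depends on the brain form.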